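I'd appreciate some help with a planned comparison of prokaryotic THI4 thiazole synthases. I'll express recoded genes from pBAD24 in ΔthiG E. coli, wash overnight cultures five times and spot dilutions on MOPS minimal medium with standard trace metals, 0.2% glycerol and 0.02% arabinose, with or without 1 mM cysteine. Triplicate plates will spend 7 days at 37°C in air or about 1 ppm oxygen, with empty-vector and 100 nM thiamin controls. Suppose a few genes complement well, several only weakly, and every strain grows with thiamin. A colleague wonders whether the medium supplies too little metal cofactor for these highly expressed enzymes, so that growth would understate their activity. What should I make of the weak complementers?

THI4 builds the thiazole precursor of thiamin from NAD, glycine and sulfur, using a bound metal, typically ferrous iron. The sulfur comes from sulfide or, in single-turnover enzymes, from an active-site cysteine. Because E. coli needs very little thiamin, modest activity can restore growth to a ΔthiG strain.

Standard MOPS medium supplies about 10 µM iron. Even at a billion cells per millilitre of medium, that is roughly six million atoms per cell, against a normal cellular content of a few hundred thousand to a million. A strongly expressed THI4 at roughly 100,000 subunits per cell would claim only about 2% of that supply, and 0.02% arabinose with a plate's worth of medium beneath small spots gives no reason to expect exhaustion. Your strong complementers also obtain enough metal from the same medium using the same vector. Your colleague's concern is therefore unlikely to explain the pattern, and I would keep the medium as it is.

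Score the weak complementers as functional thiazole synthases that deliver less thiazole in E. coli under those conditions, provided they outgrow the empty vector. Their rescue by thiamin shows that the limitation is thiazole supply, with no serious toxicity from expression. Improvement at 1 ppm oxygen would point to oxygen sensitivity, and improvement with cysteine to limited sulfur supply. The ranking you obtain is a sound comparison of how well these genes work in this host.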